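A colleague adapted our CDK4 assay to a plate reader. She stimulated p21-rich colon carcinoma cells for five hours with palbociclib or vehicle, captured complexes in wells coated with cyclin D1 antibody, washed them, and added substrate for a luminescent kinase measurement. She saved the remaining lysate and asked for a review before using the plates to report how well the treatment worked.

These wells alone could make successful treatment look ineffective. As with beads, washing should remove palbociclib, and cyclin capture includes the active, apparently p21-free complexes left after treatment. Activity and T172 phosphorylation can therefore persist there while declining in p21-captured material, even though the two populations largely overlap beforehand.

She should add p21-coated wells, report each capture separately with its CDK4 recovery, and assess inhibition by blotting saved lysate for phospho-pRb relative to total pRb. Evidence is limited to immunoprecipitates from one line, so she should confirm the plate results against beads.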